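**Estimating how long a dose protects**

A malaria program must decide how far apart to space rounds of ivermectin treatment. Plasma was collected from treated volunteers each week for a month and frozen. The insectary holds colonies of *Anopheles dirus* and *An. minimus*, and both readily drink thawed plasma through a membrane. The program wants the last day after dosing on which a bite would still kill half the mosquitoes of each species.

Ivermectin's lethality depends on the meal that carries it. At equal concentrations, plasma kills fewer *An. dirus* than whole blood does, but more *An. minimus*. Plasma feeds could therefore make protection look too short against one and too long against the other, while controls look normal. No shared correction can fix both.

Rebuild the meals instead:

1. Add fresh, compatible red cells to each thawed sample, to a hematocrit of 0.45.
2. Record meal concentration as plasma concentration × 0.55.
3. In each species, compare rebuilt and fresh blood at matched, partly lethal concentrations, since their equivalence is unproven.
4. Score engorged females for ten days, and find when baseline-corrected mortality falls below half.

Adult diet also affects the answer. Prolonged vitamins make *An. dirus* harder to kill, shortening apparent protection. Offer 5% multivitamin syrup with 5% sucrose for only 48 hours after emergence, then 10% sucrose. This avoids most of the shift and appears to help control survival. That benefit is uncertain, so initially keep a sucrose-only group for comparison.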